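Dear colleague,

A marker earns its reputation among a limited set of candidates, and in new surroundings others may turn out to carry it.

Gut researchers infer bile acid conversion from a set of bacterial genes. In short bowel syndrome, several of these appear even when the products are nearly absent, probably because bacteria lacking the pathway have similar genes. A majority vote of the genes greatly overcalls the capacity.

Embryologists recognise retinal ganglion cells by the protein neurofilament-M. In the young chick retina, however, precursors of every other neuronal class pass through a phase of making it, so a general rise in neuron production can masquerade as extra ganglion cells. This brings me to your project.

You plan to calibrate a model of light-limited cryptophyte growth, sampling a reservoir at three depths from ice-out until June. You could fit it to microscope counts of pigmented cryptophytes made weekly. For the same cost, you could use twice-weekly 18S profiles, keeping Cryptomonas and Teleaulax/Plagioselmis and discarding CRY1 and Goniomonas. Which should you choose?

The second route infers an ability from sequence resemblance, as the stool test does, and uses it early in a succession, when unfamiliar populations may be passing through, as in the embryo. Cryptophytes lacking chloroplasts can be plentiful then, and apparently get filed under photosynthetic genera, although this hasn't been confirmed cell by cell. Your model could mistake their increase for algae growing remarkably well in dim light.

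Choose the counts, because discarding two known heterotrophs doesn't make the remainder photosynthetic. Nor would one calibration rescue the reads, since the plastidic fraction shifts through spring. Settle Lugol-preserved samples, measure the chloroplast-bearing cryptophytes, and sum concentration times mean cell volume across taxa. On companion filters, score probe-labelled cryptophytes for chloroplast fluorescence to separate out the colourless ones. Then fit your model to plastidic biovolume, one depth at a time.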